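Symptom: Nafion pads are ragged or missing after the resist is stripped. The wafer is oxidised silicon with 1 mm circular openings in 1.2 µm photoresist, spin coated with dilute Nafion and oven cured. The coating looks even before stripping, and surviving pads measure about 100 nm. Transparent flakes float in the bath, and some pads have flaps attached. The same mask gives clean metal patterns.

Likely cause: The Nafion dried as one sheet across openings and resist. Divide dry thickness by solids volume fraction to estimate the liquid involved. At 0.3%, a 100 nm pad needs over 30 µm, so even a wall twelve times the pad height may stay flooded until late in drying.

Main remedy: Remake the pattern in 15–20 µm resist, for example AZ 4620. Deep wells help the pads separate while solvent is still leaving.

Coat with 5% Nafion diluted with five parts isopropanol to one part stock. Use a 3–10 second spin at 750–1000 rpm and a 20 minute convection cure at 120 °C. Expect about 60–420 nm.

Verification: On a coupon carrying your smallest pads, find a solvent, soak and agitation that remove the baked resist. Tally missing and bridged pads, and profile their centres and rims. If bridges persist, deposit less Nafion before considering lower walls.

Limits: The remedy reflects one laboratory's experience, and thin resist may not always fail. Check submillimetre pads carefully, particularly when their width nears the resist height.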